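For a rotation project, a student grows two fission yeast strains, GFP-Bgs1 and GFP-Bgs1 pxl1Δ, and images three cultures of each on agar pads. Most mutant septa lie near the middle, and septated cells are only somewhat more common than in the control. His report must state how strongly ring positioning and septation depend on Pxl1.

Question 1. What can he conclude from these images?

He can conclude that Pxl1 contributes in the GFP-Bgs1 background and that he has probably underestimated the contribution. He cannot call it minor. This N-terminal fusion partially suppresses both sliding and septation defects in pxl1Δ, and reportedly helps an rng2 mutant missing its IQ motifs. Control septa are centered anyway, so the shared tag narrows the gap between strains. Rings without Pxl1 slide until the primary septum made by Bgs1 appears, which suggests, without proving, that the fusion is more stable or active.

Question 2. How should he measure the effect of the deletion?

He should grow wild type and pxl1Δ, each with and without the fusion and otherwise identically marked, and stain them with Calcofluor White. He then records cell length L and distance d from septum to nearest tip, and computes 100 × (L/2 − d)/L. A septum 5 µm from the end of a 14 µm cell, for example, is offset by about 14%. He reports the distribution and the fraction over 10%, counting cells with one septum separately from those with several.

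The untagged pair gives his main result. He should expect about a third of untagged mutant septa to pass the threshold and about half the cells to be septated.

Question 3. How can he quantify the tag's influence and confirm that rings slide?

For each defect frequency, he calculates (tagged mutant − tagged control) − (untagged mutant − untagged control), with a confidence interval across cultures. Negative values indicate suppression and positive values indicate aggravation. Rescue is documented for just one construct, so his could differ.

He then films a ring marker about every three minutes from spindle appearance, leaving Bgs1 untagged and checking the marked mutant against the unmarked one. He should avoid Cdc15-GFP, which is lethal with pxl1Δ.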